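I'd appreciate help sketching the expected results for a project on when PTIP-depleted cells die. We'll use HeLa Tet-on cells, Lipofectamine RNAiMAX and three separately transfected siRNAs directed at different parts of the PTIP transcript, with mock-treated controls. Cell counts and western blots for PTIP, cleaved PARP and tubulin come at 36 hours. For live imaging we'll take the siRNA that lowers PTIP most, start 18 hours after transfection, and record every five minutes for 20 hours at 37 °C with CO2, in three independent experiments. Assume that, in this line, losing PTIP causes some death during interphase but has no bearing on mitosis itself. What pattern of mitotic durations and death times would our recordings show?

Under the stated assumption, any mitotic phenotype would have to come from something other than PTIP loss. The main candidate is off-target silencing, because only one siRNA is filmed and mock transfection does not control for its sequence. Seed-mediated repression could shorten mitosis by weakening the spindle checkpoint, or prolong it by impairing spindle assembly. However, this requires substantial depletion of a relevant protein, and choosing the best PTIP knockdown does not specifically select for that. It is possible but is not the likeliest outcome. Agreement among the three siRNAs in cell counts and cleaved PARP would support on-target death, although an unexpected mitotic phenotype would need a second filmed siRNA or a rescue.

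Timing is a smaller concern. The recording spans 18 to 38 hours after transfection, roughly one HeLa cycle, so slow protein turnover could postpone some deaths beyond it. Reduced PTIP and increased cleaved PARP at 36 hours would confirm that the window captures the effect. Five-minute frames are adequate to distinguish normal division from arrest.

The recordings should therefore show overlapping mitotic durations in depleted and mock cells, roughly 40 to 70 minutes from rounding to anaphase, with only occasional long mitoses in either. Depleted cultures should show additional deaths among interphase cells, scattered in time and probably more frequent later as PTIP falls, with no preceding mitotic arrest. Fewer cells may divide, but those that do should finish on time. Apoptotic rounding should be distinguished from mitotic entry by its blebbing and lack of a metaphase plate.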